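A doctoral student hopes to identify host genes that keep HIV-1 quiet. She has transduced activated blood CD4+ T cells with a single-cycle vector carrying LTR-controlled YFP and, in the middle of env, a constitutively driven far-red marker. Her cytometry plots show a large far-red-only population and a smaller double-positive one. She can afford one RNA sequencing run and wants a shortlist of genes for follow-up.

**1. Most people would first sort the two populations and compare their transcriptomes. Why might that mislead?**

The marker cassette interrupts the intron shared by tat and rev and may suppress both. Many cells sorted as latent would then be silent through a vector fault, and the shortlist could reflect that fault more than host control.

**2. What should she change before sorting?**

She should switch to a vector with the cassette past the second tat and rev exons, forfeiting Nef and keeping env inactive. She should also wait beyond day five, so that late expressers do not fill the silent gate. That gate may shrink from most transduced cells to a minority, so she will need more starting cells.

**3. How can she tell whether the change mattered?**

Experience elsewhere is mixed, so she needs her own evidence. She should measure tat/rev RNA relative to gag after transfecting both vectors and their parent. She should then infect at several doses and compare silent fractions at matching far-red percentages, because raising the dose alone lowers apparent latency.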